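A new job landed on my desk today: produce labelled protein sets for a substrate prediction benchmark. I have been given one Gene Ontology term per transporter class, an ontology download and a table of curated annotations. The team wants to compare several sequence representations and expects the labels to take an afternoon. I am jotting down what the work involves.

Each label rests on two claims. One says that the protein has an activity, and the other says that this activity belongs within my class. Evidence codes speak only to the first. If I simply collect descendants, I accept the second on trust.

That trust can fail. The 2025-03-16 release counts glutamate-gated ion channels (GO:0004970) among amino acid transporters (GO:0015171), though the glutamate merely triggers a flow of ions. I do not know how widespread such slips are, or whether my download has this one, so I need to look.

Most of my afternoon should go to reading. For every descendant with proteins attached, I will ask what its definition says is moving. When the answer disagrees with the class, I will walk up the is_a chain, find where it goes wrong, and drop that entire branch. Classes whose terms all fit can stay whole.

Only then will I join the direct annotations to my approved terms and scan the resulting families for strangers. I cannot count on benchmark scores to warn me, since models can learn consistent mistakes very well.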